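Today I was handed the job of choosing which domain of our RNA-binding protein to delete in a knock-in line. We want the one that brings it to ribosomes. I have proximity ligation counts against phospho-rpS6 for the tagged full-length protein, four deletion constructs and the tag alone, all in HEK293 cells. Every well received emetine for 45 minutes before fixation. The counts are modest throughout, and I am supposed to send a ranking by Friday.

My ranking only means something if the full-length protein was still near ribosomes at fixation. Emetine holds ribosomes on mRNA, but partners that need active translation can leave. I could be ranking leftovers, and I have no drug-free wells to tell me.

So I will first run the full-length construct with vehicle, with our emetine treatment, and with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, fixing promptly. Raising cycloheximide to 200 µg/ml for an hour would risk the same loss.

From dots per cell, I will calculate (treated − tag alone)/(vehicle − tag alone). I will blot sister wells for phosphorylated and total eIF2α to look for initiation arrest, and for the construct and phosphorylated and total rpS6, since epitope levels affect counts.

I want a ratio near one with baseline eIF2α phosphorylation. Failing that, I will reduce or omit the drug. The evidence for this loss is narrow, so our protein may be unaffected. If emetine fails, though, I must repeat the deletions under a passing condition before naming a domain.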